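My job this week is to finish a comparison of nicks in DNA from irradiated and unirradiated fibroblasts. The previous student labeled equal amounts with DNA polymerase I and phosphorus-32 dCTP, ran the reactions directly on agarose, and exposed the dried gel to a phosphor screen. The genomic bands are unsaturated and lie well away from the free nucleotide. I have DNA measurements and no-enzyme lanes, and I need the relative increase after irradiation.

Do I need to rerun these with cleanup? With near-infrared dye-dUTP, I would want a P30 spin column first, because fluorescent impurities in the stock can sit at the genomic position and pass for incorporation. But this label is radioactive. There is no dye stock in the reaction, and the screen records decay, so that source of false signal is absent. I'll use the existing image, subtract the no-enzyme background as usual, normalize each band to its DNA mass, and divide the irradiated value by the unirradiated one.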